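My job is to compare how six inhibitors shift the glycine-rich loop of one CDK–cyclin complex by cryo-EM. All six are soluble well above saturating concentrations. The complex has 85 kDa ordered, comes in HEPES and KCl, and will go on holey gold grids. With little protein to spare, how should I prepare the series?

Poor occupancy would be the standard worry, but I can saturate with every compound. What bothers me is measuring small displacements when I don't control the viewing angles. Particles in thin ice can mostly face one way, probably from sticking to its surface before freezing, which blurs positions along that axis.

Small CDK–cyclins can be severely affected. A loop shift along the blurred axis could vanish, and I would call different inhibitors equivalent. Tilting would only partly help, and detergent often needs much more protein.

I'll start with one inhibitor, protein at 0.4 mg/mL, and 200 µM of the lysine-rich 21-residue additive peptide resembling cyclin B1's amino terminus, mixed on ice. That can make 2.3 Å reachable, although the evidence is slight, so I'll freeze a control without peptide. At least 500 movies of each will go through 3D refinement. If the peptide gives broad views and streak-free density, I'll use it for all six, screening each before its long collection.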